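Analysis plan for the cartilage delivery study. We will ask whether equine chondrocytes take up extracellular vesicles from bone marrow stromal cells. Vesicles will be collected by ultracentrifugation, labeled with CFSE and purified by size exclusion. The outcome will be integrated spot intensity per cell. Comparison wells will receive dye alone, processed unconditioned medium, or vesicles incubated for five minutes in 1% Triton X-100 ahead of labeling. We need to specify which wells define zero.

Triton wells will not automatically define zero. Similarly treated 231-Br cancer vesicles still yield puncta without clear signal loss, even with low dye and medium controls. Our own suspicion is that some vesicles survive, and that stromal vesicles could too. We will compare matched mock and Triton eluates by particle counts, fluorescence and electron microscopy, then on cells at equal volumes. Persistent signal will prompt longer, stronger lysis, whose success we will test rather than assume. Unless Triton wells fall to dye-only intensity, we will report cell-associated CFSE-labeled material without subtracting them.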